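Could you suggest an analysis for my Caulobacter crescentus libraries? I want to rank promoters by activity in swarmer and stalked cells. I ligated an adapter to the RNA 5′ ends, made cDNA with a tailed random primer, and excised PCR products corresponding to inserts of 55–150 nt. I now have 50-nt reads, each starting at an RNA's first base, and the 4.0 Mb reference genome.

The standard move is to trust the gel and align raw reads end-to-end, but that could cost you half your library. Short inserts get through gel selection, their reads continue into the 3′ adapter, and the aligner rejects them. Promoters yielding short products then slip down your ranking.

Start by plotting where your primer tail appears in the reads. Trim it without touching the 5′ ends, note the insert lengths, and align everything. If many reads still fail, shorten them from the 3′ end, base by base, until they match exactly. Stop around 14–16 nt, checking against shuffled reads. Chance matches number about 2G/4^k for genome size G and prefix length k, or 0.03 for you at 14 nt.

Tally first bases by strand, splitting tied reads equally among their locations. Then rank promoters separately for full-length reads, short inserts followed by adapter, and other rescued prefixes. Different promoters may lead each list, and pooling could overstate productive transcription. Confirm the rankings with unique reads, and check that recovered ends fall at known starts.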